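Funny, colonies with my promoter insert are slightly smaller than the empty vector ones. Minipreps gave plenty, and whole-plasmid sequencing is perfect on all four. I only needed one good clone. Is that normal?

Yes, that's normal. An insert can slow growth slightly, often because the plasmid is larger or the promoter drives a little stray transcription in E. coli. With good yields and four perfect sequences, you have your clone.

Pick any one of the four, make a glycerol stock (15 to 25% glycerol, stored at −80 °C), and keep some of the sequenced miniprep as your reference. When you need a larger prep, start from a freshly streaked colony and go ahead with your usual conditions.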